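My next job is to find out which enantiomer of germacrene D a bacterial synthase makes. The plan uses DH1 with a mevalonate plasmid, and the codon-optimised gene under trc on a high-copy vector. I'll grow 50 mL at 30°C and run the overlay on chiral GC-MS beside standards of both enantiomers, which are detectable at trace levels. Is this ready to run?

A generous precursor supply will be draining through one enzyme of unmeasured abundance. Such a step can fall behind and hold down the output of the whole route. With sesquiterpene synthases, trc sometimes yields only a third of what T7 does, probably because scarce enzyme also leaves FPP to inhibit mevalonate kinase. That could well happen in my flask.

To mislead me, though, it would have to change what I'm reading. Handedness is set by how the active site folds the substrate, however many copies of that site the cell contains. A peak a third as tall still elutes beside the same standard, and trace detection leaves plenty of room.

The plan is ready. I'll use the trc strain, harvest the overlay and assign the enantiomer by co-injection.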